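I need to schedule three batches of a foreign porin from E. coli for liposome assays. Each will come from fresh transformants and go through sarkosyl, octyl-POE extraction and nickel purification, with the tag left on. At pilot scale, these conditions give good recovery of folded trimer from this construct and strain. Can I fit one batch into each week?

Plasmid loss over successive batches might worry people, but I will transform afresh each time. The two-stage extraction catches my eye, because an initial treatment can change what dissolves next. Sarkosyl can, for unexplained reasons, leave a recombinant porin insoluble and looking misfolded, even when the method suits its native host.

That requires a porin that responds badly in the expression host. My pilot uses this very protein, strain and procedure, and recovery is good. Mine is among the many porins for which sarkosyl fractionation works.

I'll keep the usual route and book three consecutive weeks. I'll transform on Monday, start cultures on Tuesday, express and harvest on Wednesday, fractionate and extract on Thursday, and purify on Friday.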